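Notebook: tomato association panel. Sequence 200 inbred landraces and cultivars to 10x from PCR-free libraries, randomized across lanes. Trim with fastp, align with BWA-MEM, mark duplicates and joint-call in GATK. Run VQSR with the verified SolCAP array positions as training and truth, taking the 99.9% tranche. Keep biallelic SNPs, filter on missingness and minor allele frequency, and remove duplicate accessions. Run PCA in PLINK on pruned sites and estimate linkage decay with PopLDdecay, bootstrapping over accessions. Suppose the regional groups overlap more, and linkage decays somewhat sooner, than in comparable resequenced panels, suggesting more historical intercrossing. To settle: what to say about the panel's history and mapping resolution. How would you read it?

Let's start with how much real variation we have relative to error. Cultivated tomato has little diversity, with much of it concentrated in wild introgressions, while its roughly 800 Mb assembly is rich in repeats. If mismapping produced one false SNP per 5 kb, as a rough illustration, we would have 160,000 of them. Coverage of 10x is adequate for inbreds, and randomized, PCR-free libraries make lane and amplification effects unlikely explanations.

Would VQSR remove those errors? SolCAP supplies roughly 8,000 positions at most, against millions of candidates. Retaining 99.9% means the cutoff is set by about the worst eight truth sites. A handful of array positions that map badly could therefore drag the threshold deep into poor calls. The tranche describes sensitivity to known SNPs and says little about how many false ones pass.

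The later filters may not rescue us. Collapsed paralogs are well covered and look heterozygous in many accessions, so they pass both missingness and frequency thresholds. They correlate poorly with their neighbours, pulling the linkage curve down. Pruning then reduces long, real haplotypes to a few markers while keeping most uncorrelated artifacts, which can blur the regional groups. One fault could thus produce both observations, and bootstrapping accessions would preserve it in every resample. Fortunately, true SNPs in these inbreds should rarely be heterozygous, which gives us an independent check.

I would hold off claiming more intercrossing or finer mapping resolution, because there is a substantial risk that permissive filtering explains both. We should replace the VQSR cutoff with hard filters that also exclude sites with excess depth or more than roughly 10% heterozygous calls, then repeat the PCA and decay curve. I am fairly sure the cutoff is fragile, though less sure how much it has distorted the result. If both patterns persist, the historical reading becomes much more credible.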